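Catalase is meant to reveal how much of a honey's antibacterial action comes from peroxide: destroy the peroxide and see what is lost. But it also weakens the effect of methylglyoxal, another antibacterial ingredient, so peroxide can get too much credit.

Smad6 is used to silence BMP signalling in sea urchin embryos. Slightly too much also suppresses responses to a second signal, Nodal, probably through related machinery, and the embryo changes more than BMP loss would explain. In both cases, two effects get entered under one name.

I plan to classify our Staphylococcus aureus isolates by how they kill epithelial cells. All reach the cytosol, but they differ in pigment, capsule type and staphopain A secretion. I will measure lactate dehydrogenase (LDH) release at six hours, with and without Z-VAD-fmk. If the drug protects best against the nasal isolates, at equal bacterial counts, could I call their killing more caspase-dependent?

I too would be defining a mechanism by what one reagent removes, which inflates it whenever a second contributor is blocked. Caspases correspond to peroxide and BMP. My methylglyoxal or Nodal could be staphopain A, a bacterial cysteine protease that promotes apoptosis-like death. The ranking might then reflect the isolates' own enzyme.

Z-VAD-fmk does inhibit purified staphopain A, though how much this matters inside cells is unknown. Equal counts are no defence, since invasion and early replication don't need the enzyme. I will titrate the drug against purified protease across my working concentration, then compare protection using wild-type, protease-deficient and complemented reference strains. Protection persisting in the mutant would imply another target, while its loss would leave downstream caspases possible. Before calling any isolate's killing caspase-dependent, I will test it on caspase-knockout cells.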